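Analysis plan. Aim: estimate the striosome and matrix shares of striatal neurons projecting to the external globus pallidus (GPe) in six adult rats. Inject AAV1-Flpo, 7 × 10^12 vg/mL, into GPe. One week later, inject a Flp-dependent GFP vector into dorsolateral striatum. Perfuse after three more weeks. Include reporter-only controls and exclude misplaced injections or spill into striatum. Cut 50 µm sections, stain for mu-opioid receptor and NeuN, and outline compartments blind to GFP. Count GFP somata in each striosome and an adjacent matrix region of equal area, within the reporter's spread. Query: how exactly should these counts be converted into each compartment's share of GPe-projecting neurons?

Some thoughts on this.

Equal-area counts give densities, whereas shares also depend on compartment size. Because matrix occupies most of the striatum, pooling the paired counts would greatly overstate the striosome share. Area weighting fixes that, provided a GFP soma really is a neuron that projects to GPe.

Reporter-only controls cover Flp-independent expression, and excluding spill covers direct infection of striatum. What remains is the direction of transport. AAV1 travels retrogradely, but at high titers it also passes anterogradely to postsynaptic cells, where very little recombinase can activate a reporter. In a one-way pathway, anatomy separates these routes. GPe, however, projects heavily back to striatum, contacting both spiny neurons and interneurons. At 7 × 10^12 vg/mL, some GFP cells could therefore be labeled because they receive pallidal input. NeuN cannot distinguish them, and any compartment preference in that input would distort the shares. The size of this contribution is uncertain, but it is a credible risk that no arithmetic on these counts can remove.

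The better plan is to replace the viral pair with a conventional retrograde tracer, such as cholera toxin B, confined to GPe. For each rat, divide labeled somata by sampled area to obtain the densities Ds and Dm, and measure the total compartment areas As and Am within the analyzed territory. The striosome share is then Ds × As divided by (Ds × As + Dm × Am), and the matrix share is one minus that. Average the six animal values and report their confidence interval. Applied to the present GFP counts, this formula gives only shares of labeled neurons, which should not be read as shares of GPe-projecting neurons.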